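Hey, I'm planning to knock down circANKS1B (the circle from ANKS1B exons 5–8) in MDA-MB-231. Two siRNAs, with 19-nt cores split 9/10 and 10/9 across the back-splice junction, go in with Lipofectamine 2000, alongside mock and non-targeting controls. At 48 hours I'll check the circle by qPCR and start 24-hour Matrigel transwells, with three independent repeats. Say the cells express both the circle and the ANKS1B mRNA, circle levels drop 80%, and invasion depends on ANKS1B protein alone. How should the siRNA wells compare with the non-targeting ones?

Over the first hours after transfection, each guide strand enters the cytoplasm, loads into Argonaute and begins sampling RNAs. On the circle, it finds the end of exon 8 joined to the start of exon 5, pairs along its full length and triggers cleavage. On linear ANKS1B mRNA, those two halves are far apart and have different neighbours, so the guide finds only nine or ten matching bases at either site.

Could that silence the mRNA? At one site the seed can pair, but pairing ends around the cleavage position, without the central and further pairing needed for efficient slicing. At the other, the seed has no match, so binding barely begins. Seed-only repression is possible, but a single site in coding sequence is usually weak because passing ribosomes displace the complex. Substantial knockdown would require the neighbouring linear exon to resemble the missing half by chance, which is unlikely and easily checked from the sequence.

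The cell meanwhile experiences some lipid stress, but the non-targeting cells experience the same, and both have 48 hours before being detached and seeded. Silencing normally persists through the 48–72 hour invasion window, so the cells should still be depleted of the circle as they cross the Matrigel. Destroying a finished circle in the cytoplasm does not undo or redirect the splicing that produces the mRNA, so ANKS1B translation should continue as before.

Given that invasion depends on ANKS1B protein alone, both siRNA groups should invade about as much as the non-targeting wells, despite the 80% fall in the circle. Linear-specific qPCR using exons outside 5–8 and an ANKS1B immunoblot would confirm that the host gene was spared.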